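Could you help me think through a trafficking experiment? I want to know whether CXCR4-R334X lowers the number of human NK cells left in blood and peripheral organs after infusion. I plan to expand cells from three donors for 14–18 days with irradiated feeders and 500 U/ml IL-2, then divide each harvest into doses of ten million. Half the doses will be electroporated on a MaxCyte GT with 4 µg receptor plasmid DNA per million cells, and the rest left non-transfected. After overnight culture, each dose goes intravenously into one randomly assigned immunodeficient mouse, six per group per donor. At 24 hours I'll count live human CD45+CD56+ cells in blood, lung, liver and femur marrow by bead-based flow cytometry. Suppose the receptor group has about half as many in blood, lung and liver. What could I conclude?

If I imagine reporting that R334X halves NK numbers and later finding that wrong, where would the error have entered? Donor matching, randomisation and counting beads would all have worked. But only one group received a pulse and 40 µg of plasmid per dose, so none of those safeguards separates the receptor from its delivery.

Could delivery alone cost half the cells? I think it easily could. Primary NK cells, including expanded ones, tolerate plasmid electroporation poorly. Membrane injury and cytosolic DNA sensing cause substantial death, and expression among survivors is often modest. Because doses are counted before electroporation, overnight losses directly reduce the number infused. Recounting would help, but cells that exclude dye at injection may still die or be cleared over the next day. Gating on live cells at harvest would simply count the survivors accurately.

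The biological explanation is plausible too, since R334X prolongs CXCR4 signalling and could draw cells into CXCL12-rich marrow. So I'd look at the femur. A similar fall there would favour general loss, while an absolute increase would support redistribution. However, one femur holds only a small share of the marrow, so it cannot easily account for all the missing cells, and a higher marrow-to-blood ratio might reflect selective survival.

I could conclude only that the plasmid-electroporated preparation yields fewer cells at those sites, and I'd suspect delivery toxicity for much or all of the twofold drop. To test the receptor, I'd switch to mRNA, which NK cells tolerate much better, and compare R334X with irrelevant mRNA and wild-type CXCR4 mRNA. I'd confirm surface expression, infuse equal live numbers counted just before injection, and follow an aliquot's survival for another 24 hours. If plasmid is essential, the comparator needs an equal amount of matched control plasmid.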